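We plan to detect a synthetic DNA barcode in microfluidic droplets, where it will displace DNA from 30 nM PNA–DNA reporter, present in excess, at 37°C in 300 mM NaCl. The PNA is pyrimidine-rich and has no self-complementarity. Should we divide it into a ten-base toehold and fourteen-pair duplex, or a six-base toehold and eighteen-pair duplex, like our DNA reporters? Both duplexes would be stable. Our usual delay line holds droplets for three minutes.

Most people would worry about a longer exposed PNA folding or aggregating, but your sequence has neither self-complementarity nor purine richness, the usual warning signs.

I am more interested in your carrying dimensions and timing across a change of chemistry. Rules of thumb preserve the behaviour of whatever they were developed on, and project it onto newcomers. For example, vector doses that look low for widespread gene delivery give far too many lesions when used to seed a few vascular malformations in newborn mice, probably in part because only rare initiating events are needed.

Your layout and delay line both presume DNA's fast exchange. With PNA, I suspect that positive droplets would reach the detector still dim and be counted as empty.

Choose the ten-base toehold. In bulk solution under your conditions, DNA displacement from a PNA–DNA duplex shows no plateau at six bases. It speeds up through ten, and still only approaches 10⁵ M⁻¹s⁻¹. Shortening a stable duplex by four pairs makes little difference. At 30 nM, allow about 13–45 minutes for 90% signal. Droplets and labels may alter this, so hold some known positives at 37°C, image them every 30 seconds for at least an hour, and size the delay accordingly.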